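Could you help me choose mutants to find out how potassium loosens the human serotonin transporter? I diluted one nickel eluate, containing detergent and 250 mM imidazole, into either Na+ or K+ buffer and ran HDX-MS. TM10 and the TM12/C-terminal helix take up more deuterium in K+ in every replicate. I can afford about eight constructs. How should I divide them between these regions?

Ranking sites by uptake difference assumes that shared imidazole cancels, but it can raise exchange in both these regions in K+ while barely affecting the Na+ state. Evidence is limited, so check your preparation before ordering constructs. Dialyze into each buffer, keeping detergent and lipids constant, and confirm ligand binding. Measure both ions with and without imidazole added back at your carryover concentrations and matched pH. Mutate only where the K+ minus Na+ difference exceeds replicate error without imidazole. Part of TM12 may still qualify, since real effects can overlap artifacts.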